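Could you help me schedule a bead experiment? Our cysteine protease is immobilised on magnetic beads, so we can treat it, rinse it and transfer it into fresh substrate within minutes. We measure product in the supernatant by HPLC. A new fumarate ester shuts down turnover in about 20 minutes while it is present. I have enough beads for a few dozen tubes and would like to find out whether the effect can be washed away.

Most people would treat the beads until turnover stops, rinse them and call the ester reversible if activity returns. But loss of turnover shows only that the enzyme is occupied. With such a mild electrophile, permanent attachment may take hours more, and an early wash releases compound that would eventually have reacted. Make exposure time your main variable.

1. Expose separate tubes to excess ester for 1 hour and for 12 hours. Confirm by HPLC that the compound lasts overnight in your buffer.
2. Give each exposure its own vehicle beads, reversible reference and irreversible reference. Age and rinse them identically, so that enzyme decay and bead loss are not counted as inhibition. The overnight vehicle beads must remain measurably active.
3. Wash thoroughly, resuspend in substrate at roughly five times Km, and sample repeatedly. The reversible reference should recover, which checks your washing.
4. Where product accumulates along a curve, fit P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k. Here t is time since washing, vᵢ is the starting rate, vₛ is the final rate and k is the rate constant for recovery.
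5. Divide vₛ by the rate of the matching vehicle beads to obtain R.

If R is sizeable at 1 hour but approaches zero at 12, provisionally call the ester a slow irreversible inactivator. If it holds at a substantial level, report reversibility over those exposures. If it is near zero both times, report irreversibility on that timescale. Quote the exposure times in each case.

The overnight interval is only a first guess for your protease. Should R still be dropping, add exposures, using the slope of ln R against exposure time to choose them on the assumption of first-order loss.

Finally, very slow release can imitate permanent inhibition. Watch for traces that bend upwards, and examine treated soluble enzyme by native mass spectrometry after removing free ester. An adduct that withstands high collision energy supports a permanent bond.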